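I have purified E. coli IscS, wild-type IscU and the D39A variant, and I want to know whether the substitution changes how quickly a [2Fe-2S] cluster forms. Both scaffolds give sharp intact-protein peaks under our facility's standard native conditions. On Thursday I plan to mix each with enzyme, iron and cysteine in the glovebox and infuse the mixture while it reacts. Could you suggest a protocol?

Change the buffer first. Your facility probably uses ammonium acetate, which inhibits IscS-driven assembly. If sulfur arrives slowly, D39A and wild type could look alike, however sharp their peaks.

Deplete both scaffolds equally of zinc, and exchange all proteins into deoxygenated 200 mM ammonium formate, pH 8.0, below 2 ppm oxygen. Mix 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT, then start with 0.2 µM IscS.

Formate also slows assembly somewhat, so measure that before Thursday. Follow each scaffold anaerobically at 456 nm in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Divide absorbance by IscU concentration and path length. The initial slope in formate divided by that in Tris estimates the activity you retain. Confirm that the scaffolds rank the same way in both buffers.

Then infuse fresh formate reactions immediately, note the dead time, and record for 25–30 minutes. Compare the cluster-bound fraction of IscU signal with your optical curves, and report the rates as a comparison within formate.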